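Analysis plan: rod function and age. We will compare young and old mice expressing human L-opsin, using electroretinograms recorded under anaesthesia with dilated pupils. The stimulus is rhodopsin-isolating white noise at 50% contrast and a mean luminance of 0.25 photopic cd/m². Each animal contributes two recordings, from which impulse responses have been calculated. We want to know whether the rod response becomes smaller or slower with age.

We will use ordinary peak picking. In this strain, rhodopsin stimulation at about 2.5 to 10 cd/m² can produce a nearly full-sized inverted cone-like response, which requires separate reporting. Our 0.25 cd/m² background is a tenth of that range's lower end, so the normal rod shape is expected.

Taking the first 6 ms as baseline, we will measure both troughs from baseline, the peak from the first trough, and latencies from zero lag, then compare ages. Because findings differ among laboratories, the analyst should confirm the trough-first shape while marking peaks.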